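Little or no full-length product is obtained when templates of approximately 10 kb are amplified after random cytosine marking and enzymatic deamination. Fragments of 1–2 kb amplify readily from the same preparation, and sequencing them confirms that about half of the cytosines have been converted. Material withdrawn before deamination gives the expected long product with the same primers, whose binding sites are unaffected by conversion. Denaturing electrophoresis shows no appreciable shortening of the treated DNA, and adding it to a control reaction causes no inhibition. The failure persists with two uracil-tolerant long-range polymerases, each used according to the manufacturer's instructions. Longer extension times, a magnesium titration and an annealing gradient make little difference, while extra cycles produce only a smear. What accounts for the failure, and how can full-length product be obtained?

The likeliest cause is that long, deaminated templates can amplify poorly with ordinary dNTPs. Include 5-methyl-dCTP in this PCR too, starting with 100 µM each of it and dCTP, and 200 µM of each other dNTP. It pairs with G, preserving the pattern. The mechanism is uncertain, but it may stabilize the AT-rich duplex. Use a polymerase that accepts it, run a standard-dNTP control, and vary the ratio if needed. Methylated products may need stronger denaturation.

Extension temperature may also contribute. Deaminating half the cytosines takes a 40% GC template to about 30%, with some stretches far lower, where the growing end can melt at 68–72 °C. If yield stays poor, keep the additive and run an extension gradient from 58 to 66 °C. Allow 1.5–2 minutes per kb, keep annealing at or below the extension temperature, and use up to 25–30 cycles. Omit DMSO, betaine and GC enhancers, which destabilize the duplex further. Include a 5 kb target to reveal partial improvement.

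If that fails, suspect cumulative stalling at uracil, since even tolerant enzymes must cross roughly a thousand per strand. Make one primer-extension copy with Bst large fragment or Klenow exo-minus, clean it up, and amplify that uracil-free strand. Rescue by this step points to the first copy as the bottleneck.

Should none of these work, increase the protected fraction so that only 20–30% of cytosines convert, or amplify overlapping 2 kb fragments and assemble them by their shared conversion patterns.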